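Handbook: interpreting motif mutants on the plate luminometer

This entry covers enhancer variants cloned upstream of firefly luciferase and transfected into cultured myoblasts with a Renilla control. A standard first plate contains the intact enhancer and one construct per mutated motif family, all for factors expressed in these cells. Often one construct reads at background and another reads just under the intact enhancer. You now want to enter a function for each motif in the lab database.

Call the essential motif X and the mild one Y. Leave both entries as "unresolved" for now. X may shield the enhancer from repression through Y, which would make Y look unimportant whenever X is intact.

1. Clone the XY double mutant, even though X alone reads at background. Recovery of signal is the deciding observation. Knocking down the X factor cannot substitute, since losing either an activator or a shield lowers luminescence.
2. Transfect all four constructs together and divide firefly by Renilla, so they share a scale.
3. Compute Y mutant minus intact, then double minus X mutant, because Y's effect may depend on X.
4. Read the pair together. A flat or slightly negative first value with a clearly positive second means X counters repression through Y, and may also activate. Two positive values suggest ordinary repression opposing activation. No recovery leaves X plausibly activating, or blocking something untested.
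5. Inspect the edits for overlapping sites, since collateral damage can raise signal.
6. Record roles against motifs, because luminescence identifies neither the protein nor the mechanism.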